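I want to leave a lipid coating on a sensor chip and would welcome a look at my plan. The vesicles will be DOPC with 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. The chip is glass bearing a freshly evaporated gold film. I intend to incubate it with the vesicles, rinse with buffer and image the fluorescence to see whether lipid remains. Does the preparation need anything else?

DPSH vesicles deposit lipid that survives washing on citrate-free gold films, with no change to their charge. Trouble arises with citrate gold nanoparticles, which are negative and are repelled by this negative membrane despite its thiols. For those, you would first make the vesicles positive with 25% DOTAP by mass or temporary acidification. Your evaporated film carries no citrate, so that step is unnecessary. A thiol-free control would matter for claiming covalent bonds, but you only need to know whether lipid stays. Incubate, rinse and image as planned.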